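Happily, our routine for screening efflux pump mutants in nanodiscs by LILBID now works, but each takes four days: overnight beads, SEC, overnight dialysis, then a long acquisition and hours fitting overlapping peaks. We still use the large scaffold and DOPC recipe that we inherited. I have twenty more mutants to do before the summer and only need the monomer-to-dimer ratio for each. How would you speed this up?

I'd change the disc recipe first, then run the mutants in parallel. Your overlapping peaks probably come largely from DOPC clinging to the proteins, so cleaner spectra should shorten both acquisition and fitting.

1. Try DMPG on the wild type, assembling at about 25 °C. It tends to leave about half as many lipids on the scaffold, giving narrower peaks, whereas PC stays on even with short chains, so DMPC would gain you little. The pump's own peaks may not narrow as much, so check those and its activity. POPG is the fallback if the dimer needs a thicker bilayer.
2. Test a smaller scaffold alongside, since smaller discs also tend to leave fewer adducts. Try MSP1D1 with about 80 DMPG per scaffold, reduced for the area your pump occupies. Check that the dimer fits and that neither one nor two scaffolds coincide with your peaks.
3. Cut the bead step to 2 to 4 hours at that temperature, using 0.5 to 0.8 g of damp beads per mL in two additions. DDM may need longer than cholate.
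4. Replace dialysis with two spin desalting passes into your LILBID buffer, or run SEC directly in ammonium acetate. If the pump has its own tag, a small affinity capture can replace SEC and remove empty discs too.
5. Assemble six to eight mutants at once, with a wild type in every batch. Fix the laser energy and droplet count, and integrate the same mass windows by script once the peaks separate.

Before switching, compare the old and new routines on the wild type and a known dimer-weakened mutant, since headgroup, chains and disc size can all shift the ratio. Keep scaffold in generous excess to limit chance sharing of a disc, and report apparent ratios relative to wild type, because the laser breaks some dimers.

Expect about two days per batch, or two to three weeks overall including validation. If the new discs change the result, keep your recipe and use only the handling shortcuts. If the pump is stable in detergent and ranks the controls correctly there, screening without discs is faster still, and you can confirm just the hits in nanodiscs.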